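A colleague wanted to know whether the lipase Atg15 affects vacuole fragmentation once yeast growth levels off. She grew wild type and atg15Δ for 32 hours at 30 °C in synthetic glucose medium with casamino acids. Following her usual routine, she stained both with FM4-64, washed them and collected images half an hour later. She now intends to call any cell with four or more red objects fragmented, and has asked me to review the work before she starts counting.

I would repeat the staining before counting anything. Half an hour suits log-phase cells, but at this culture age wild type needs roughly 3 hours to deliver the dye to its vacuoles. The atg15Δ strain lags further and often still has surface and punctate signal at that point. Her rule could therefore turn a transport delay into a fragmentation phenotype, even with identical handling.

She should pulse with 2 µM dye for 5 minutes, using each culture's cell-free spent medium for staining, washing and chasing. In a pilot, she should score rims against leftover surface or punctate signal after 3, 4 and 5 hours, confirming the rims in transmitted light. Each strain then gets its shortest reliable chase. Pulses should be staggered so that imaging still falls at 32 hours, with an extra wild-type sample given the mutant's chase.

Support for these times is only qualitative, and extending them is not a proven cure. If atg15Δ remains partly labelled, she should report that fraction and count vacuoles identified independently of the dye.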